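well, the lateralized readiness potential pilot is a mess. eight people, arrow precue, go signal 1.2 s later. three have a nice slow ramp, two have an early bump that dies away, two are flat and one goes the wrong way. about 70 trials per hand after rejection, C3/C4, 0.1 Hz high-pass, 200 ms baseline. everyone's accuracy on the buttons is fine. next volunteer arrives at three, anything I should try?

My best bet is that people aren't consistently preparing during the delay, and the early bumps are responses to the arrow or eye movements. Good accuracy doesn't show preparation, because they can simply remember the arrow and wait. Before three, I'd do these in order.

1. Make preparation pay. Set a response deadline from practice, starting around 350 to 400 ms, give speed feedback and add 10% catch trials to discourage anticipation. If it's easy, include some neutral precues with the hand revealed at go. Faster responses after informative cues show that they're being used.

2. Record horizontal EOG and insist on fixation. Looking toward the arrow's side produces a contralateral negativity that mimics an LRP. Average the EOG by cue direction, aiming for a residual under about 3 µV, since small saccades survive rejection.

3. Check the two early bumps. If they follow the EOG, suspect the eyes. If they peak around 200 to 500 ms and are larger at posterior or frontal sites than centrally, suspect visual or attentional responses. A central color cue with counterbalanced mapping reduces both. A central maximum could be brief, real motor activation, possibly with a twitch too small to press the button. In that case, add EMG on both forearms and check whether it predicts the cued hand around the bump in each person's accepted trials.

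4. Plot the existing data locked to the response, keeping the precue baseline. Nearly everyone should show contralateral negativity just before the press. If your reversed person is still reversed there, check C3/C4 labels, hand codes and subtraction order. If the flat people look normal there, the recording works and weak preparation is likelier.

5. Collect more trials, ideally 150 to 200 clean ones per hand. The foreperiod effect is often only about a microvolt, so at 70 trials noise alone can flatten or reverse an individual's trace.

Leave the filter and baseline alone, as both are reasonable. If time is short, do the deadline, EOG and extra blocks, and log this as a new pilot version. Judge it by mean amplitude over the last 200 ms before go, across several people.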